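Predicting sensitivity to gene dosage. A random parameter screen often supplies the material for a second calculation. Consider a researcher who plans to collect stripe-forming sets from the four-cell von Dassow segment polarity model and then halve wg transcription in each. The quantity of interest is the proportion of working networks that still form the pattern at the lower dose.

That proportion depends on which networks are admitted as working. If only the stripes are seeded, most sets capable of patterning never enter the collection, and the dosage result describes just the minority that can succeed without initial ci and ptc. Supplying these products, whose genes are expressed before en in the embryo, enlarges the collection about sixfold.

The start is constructed set by set. First, solve the steady-state equations for ci, CI, CN, ptc and PTC under zero EN and HH. Next, place the solution in all cells outside the en stripe, including those expressing wg, and retain zeros within the stripe. Set wg to 1 in one cell per repeat, with en and EN at 1 in the cell behind it. Finally, equilibrate the two WG pools for transport and decay, leaving other species at zero.

This is a computational starting point and does not assume that embryos reach that steady state. Use it for both the normal and the reduced dose, and calculate the tolerant proportion over the enlarged collection.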